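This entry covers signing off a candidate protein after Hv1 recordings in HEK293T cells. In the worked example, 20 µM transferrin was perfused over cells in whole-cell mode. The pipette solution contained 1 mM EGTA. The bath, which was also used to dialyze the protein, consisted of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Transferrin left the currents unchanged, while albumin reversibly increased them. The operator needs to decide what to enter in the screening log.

1. Check which solution faces the outside of the cell. Bath EGTA or EDTA can push Hv1 activation so far negative that an activator adds nothing. Here EGTA is confined to the pipette, so that concern does not apply and the routine analysis stands.

2. Confirm the positive control. The reversible albumin response shows that these channels had room to activate further.

3. Exclude cells with unstable seals or drifting reversal potentials, because leak and pH changes distort activation curves.

4. Calculate conductance as G = I/(V − Vrev), using the measured reversal potential Vrev. This separates channel opening from driving force.

5. Fit a Boltzmann curve before and during transferrin in each cell. Pairing the half-activation voltages removes much of the variation between cells.

6. Report the mean change with its confidence interval, so that readers can see how large an effect is excluded. If the interval is narrow and includes zero, log transferrin as producing no detectable activation at 20 µM. Move on to the next candidate with the same solutions.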